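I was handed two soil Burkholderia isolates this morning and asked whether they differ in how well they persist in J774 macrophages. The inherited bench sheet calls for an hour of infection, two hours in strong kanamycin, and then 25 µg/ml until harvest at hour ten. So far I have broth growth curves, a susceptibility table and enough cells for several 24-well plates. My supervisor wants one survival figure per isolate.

Those last seven hours bother me. Macrophages keep drinking their medium, so kanamycin can reach the bacteria I mean to count, even at a dose that does almost nothing in a tube. Matching the treatment won't save me, because the more sensitive isolate would lose more and look like the poorer survivor. The change that matters most is leaving the drug out after the kill.

First, I'll follow killing of each isolate in the cell culture medium and pick the lowest dose that eliminates both within one to two hours. That could be 500 µg/ml if they are fairly resistant.

Next, I'll infect for an hour at about one bacterium per cell, plating the inoculum too. After three washes, the kill dose goes on for two hours.

Then each well gets three 1 ml washes of warm drug-free medium. I'll lyse and plate the baseline wells and give the rest 500 µl of warm complete medium. I need a fresh bottle, since ours contains penicillin and streptomycin.

Regrowth outside the cells now becomes my risk, so I'll plate supernatants after washing, at hours six and eight, and just before harvest. At hour ten I'll inspect the monolayers, wash, lyse and plate for colony-forming units (CFU).

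Percentage uptake is 100 × baseline CFU / inoculum CFU. The figure my supervisor wants is final CFU / baseline CFU, which I'll trust if supernatant CFU per well stay small beside lysate CFU.

If the pilot shows much regrowth, I'll improve the kill and washes, change the medium periodically or finish earlier. As a last resort I'd use the lowest effective maintenance dose beside drug-free wells, doubting any gap that appears only with drug and tracks sensitivity. No safe dose or correction factor is established, so only those paired wells could tell me the effect's size for my isolates.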